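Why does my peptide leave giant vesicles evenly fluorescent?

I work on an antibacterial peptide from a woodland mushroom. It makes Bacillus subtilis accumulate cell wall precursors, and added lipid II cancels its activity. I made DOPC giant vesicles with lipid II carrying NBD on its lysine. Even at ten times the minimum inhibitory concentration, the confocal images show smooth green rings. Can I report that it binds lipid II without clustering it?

That report could mistake an effect of the dye for a property of your peptide. The lysine belongs to the pentapeptide stem, and a dye there can completely hide clustering by a ligand that engages the stem. Nothing you describe excludes such contact.

Move NBD to the far end of the undecaprenyl tail. Phosphorylate omega-azido undecaprenol, then build azido-lipid II using MraY, MurG, UDP-MurNAc-pentapeptide and UDP-GlcNAc. React it at 0.1 mM with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate in 1:1 water/methanol, overnight in the dark at room temperature. Purify on DEAE cellulose and quantify by phosphate assay. Repeat your imaging at about 0.4 mol% probe, looking for patches that untreated vesicles lack.

The evidence for this interference comes from one ligand, and a tail dye could disturb a tail binder. Whatever you see, therefore, check for assembly by atomic force microscopy on supported bilayers with 1 mol% native lipid II, alongside bilayers without it.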